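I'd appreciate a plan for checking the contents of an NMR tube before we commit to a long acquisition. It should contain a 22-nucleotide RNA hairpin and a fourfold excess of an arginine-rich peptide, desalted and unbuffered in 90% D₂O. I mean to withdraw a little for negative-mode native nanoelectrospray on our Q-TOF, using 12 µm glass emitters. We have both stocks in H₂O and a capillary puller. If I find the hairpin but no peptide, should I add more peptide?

Don't add any on that evidence. In negative mode, with your solvent and emitters, a mixture rich in peptide looks like RNA alone, because D₂O suppresses the peptide signal and leaves the hairpin readily detectable. Desalting does not prevent this. Here is the order I would work in.

1. Spray some of the NMR sample in positive mode and look for the peptide, allowing for its deuterium gain. This answers your main question most directly. Expect peptide to dominate that spectrum, and don't convert the intensities into a mixing ratio.

2. Before reading anything into the negative spectrum, use your stocks to make two matched mixtures, one in H₂O and one in 90% D₂O. Keep both unbuffered, with the same concentrations, emitter opening and instrument settings, and compare the peptide's signal-to-noise. Partial deuteration causes a modest drop by broadening the isotope pattern, about twofold for a small protein at 25% D₂O. Going from strong peaks to nothing is far beyond that and shows that the solvent is responsible.

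3. If you must see the peptide as a negative ion from D₂O, try pulling emitters to about 1 µm. For an isolated protein, these give resolved peaks at nearly 90% D₂O, with some extra adducts. Ammonium acetate also lowers sodium adduction, and in-source activation restores part of the protein signal. An activation setting of 100 V works at 50% D₂O, though the value depends on the instrument and activation can separate bound partners. These remedies aren't established for peptides or their RNA complexes, so test any you try on the pair from step 2.

4. To confirm the hairpin, keep your original conditions of wide emitters, negative mode, 90% D₂O and no ammonium salt. Here the suppression helps by removing peptide peaks that would mask the RNA.

If step 1 shows the peptide and step 4 shows the hairpin, both are in the tube, and you can start the acquisition.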